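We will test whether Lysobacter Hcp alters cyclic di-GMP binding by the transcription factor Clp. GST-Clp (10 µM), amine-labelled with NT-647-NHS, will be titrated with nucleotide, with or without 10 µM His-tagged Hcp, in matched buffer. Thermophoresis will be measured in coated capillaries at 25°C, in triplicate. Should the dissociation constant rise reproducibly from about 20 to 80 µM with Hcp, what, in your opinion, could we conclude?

Let's ask what could move the curve by 60 µM without changing Clp's binding. Could Hcp simply soak up nucleotide? We have only 10 µM Hcp, so one site per subunit removes at most 10 µM. We would need about six tightly bound nucleotides per subunit, which is implausible.

Next, our 10 µM Clp is close to the dissociation constant, so free and total nucleotide differ. At half saturation, though, only about 5 µM is bound, assuming one site each. A quadratic fit handles that, and it cannot create a fourfold shift.

Could the dye or GST be responsible? Either might alter the absolute affinity, but both are present in both titrations. Hcp might change the fusion's thermophoretic signal, but a constant offset or different amplitude would not move the midpoint, provided both curves reach saturation.

So we could conclude that Hcp weakens cyclic di-GMP binding by the Clp fusion about fourfold in vitro, a difference of roughly 0.8 kcal/mol. We should call these apparent constants at this Hcp concentration. They don't distinguish direct competition from an allosteric effect, or establish that Hcp changes transcription in cells.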